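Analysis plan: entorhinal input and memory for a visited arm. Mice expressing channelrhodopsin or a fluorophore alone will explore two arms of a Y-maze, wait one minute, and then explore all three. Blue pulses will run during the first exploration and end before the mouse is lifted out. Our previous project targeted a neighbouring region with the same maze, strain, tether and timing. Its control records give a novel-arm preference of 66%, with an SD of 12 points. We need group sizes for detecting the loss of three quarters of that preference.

Preference scores arise because a mouse that remembers one goal arm spends more of its unrewarded exploration in the other. We will divide novel-arm time by time in both goal arms, making chance 50%.

When light runs through the delay and test, even opsin-free mice can drop to about chance, possibly because the flashes distract them. A baseline obtained with sample-phase light would then overstate the effect available. Here, however, the pulses end with sampling, just as they did in the previous project. We will therefore use the existing control mean without an additional pilot.

The expected group difference is D = 0.75 × (66 − 50) = 12 points. For 80% power at a two-sided 5% level, each group needs about 16 × SD²/D² = 16 × 144/144 = 16 mice. We will add animals to cover misplaced implants.

The analysis will first test controls against 50% and then compare groups with Welch's t-test. Provided controls prefer the novel arm, lower preference in opsin mice will be read as consistent with disrupted encoding.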